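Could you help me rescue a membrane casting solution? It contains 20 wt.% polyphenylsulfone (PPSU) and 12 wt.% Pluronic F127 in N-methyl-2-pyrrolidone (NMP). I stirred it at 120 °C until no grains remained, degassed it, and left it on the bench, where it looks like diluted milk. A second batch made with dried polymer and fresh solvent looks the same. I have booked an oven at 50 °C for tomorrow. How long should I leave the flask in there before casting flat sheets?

Use a freezer suitable for solvents instead. This mixture separates on heating, and the more F127 it contains, the lower the temperature at which that happens. At your composition it has two phases from 20 °C up to about 200 °C, close to the boiling point of NMP, so no time at 50 °C will clear it. That also explains why dry ingredients made no difference.

Chilling and returning to room temperature homogenizes it, and separation resumes slowly enough for you to cast.

1. Complete all the heating first: about 5 hours of vigorous stirring at 120 °C, then about 12 hours of degassing in the closed flask at 60 °C. Your existing batches need not repeat this.
2. Cool to room temperature and gently remix any layers. It will still be cloudy.
3. Fill a few small vials, seal them and the flask, and chill everything to about −16 °C. Keep the batch even if it gels. The necessary time is not established, so start with overnight and withdraw vials at intervals to learn whether less will do.
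4. Stand the flask at 20–25 °C, allowing a few hours initially. Apply no heat, and leave it sealed so that condensation stays out.
5. Look for a transparent liquid that flows smoothly, without layers or lumps. If it is hazy, chill it for longer before changing the recipe.
6. Cast promptly, with both the glass and the blade at room temperature.
7. Watch a spare vial for returning turbidity. Shelf life is unknown, so this vial tells you your working time.

Above all, do not warm the cleared solution to thin it or release bubbles. It is only metastable, and heat can undo the treatment. The evidence for these boundaries is limited, so use your vials to confirm that your polymer grades behave this way.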